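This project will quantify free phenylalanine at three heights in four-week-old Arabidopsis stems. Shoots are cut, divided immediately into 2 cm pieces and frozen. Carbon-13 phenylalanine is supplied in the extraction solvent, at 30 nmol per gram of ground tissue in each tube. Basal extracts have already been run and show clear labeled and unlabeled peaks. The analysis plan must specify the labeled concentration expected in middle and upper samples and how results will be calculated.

We will expect 30 nmol/g of label at every height, before recovery losses. Upper segments become label-poor when living stems draw phenylalanine through their lignifying base, which appears to consume it on the way. Here each tube receives its label directly after grinding, so no tissue can intercept another sample's supply.

We will therefore use one calibration range and ordinary isotope dilution, with no height correction. Native phenylalanine equals the unlabeled-to-labeled peak area ratio multiplied by 30 nmol/g. Standards will confirm linearity and equal response for the two forms.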